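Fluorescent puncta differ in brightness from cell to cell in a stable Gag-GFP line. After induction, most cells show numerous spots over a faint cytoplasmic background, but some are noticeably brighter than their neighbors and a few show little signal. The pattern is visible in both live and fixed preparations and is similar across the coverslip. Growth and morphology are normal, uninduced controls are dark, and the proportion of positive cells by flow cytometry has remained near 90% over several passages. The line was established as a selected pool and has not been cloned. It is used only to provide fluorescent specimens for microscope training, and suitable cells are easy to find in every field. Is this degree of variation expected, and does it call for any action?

Yes, this is expected in an uncloned pool, and it needs no action. The cells differ in integration site, copy number and response to inducer, so they make different amounts of Gag-GFP. A few dim cells fit with 90% being positive, and the stable percentage, dark controls and normal growth all point to a healthy line.

Carry on using it, and keep some early-passage vials frozen. If good cells ever become hard to find, thaw one or sort for GFP-positive cells. Cloning wouldn't be worth the effort for this purpose.

The variation is useful for training, too, as a field with bright and dim neighbors lets people practice setting exposure without saturating the brightest spots.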